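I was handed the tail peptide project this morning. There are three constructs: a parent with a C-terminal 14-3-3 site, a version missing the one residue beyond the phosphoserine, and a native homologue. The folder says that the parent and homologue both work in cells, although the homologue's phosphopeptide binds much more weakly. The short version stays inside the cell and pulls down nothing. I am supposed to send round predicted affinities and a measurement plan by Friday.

My first impulse is to write "non-binder," but what did those assays actually see? They saw something like occupancy, f × P/(Kd + P), where f is the phosphorylated share and P is the concentration of excess 14-3-3. The missing residue probably mattered to the kinase too, and looser binding could leave the phosphate easier to remove. A moderate drop in f and a moderate rise in Kd would together look like nothing at all. The peptide I order will have its phosphate already installed.

I should therefore anchor on the parent and predict about 3 to 25 times its Kd. Related tails can differ by up to a hundredfold, so the short version could easily outrank the homologue. I will flag the range as a guess based on few tails until I have curves.

For those, I need about 10 nM labelled phosphopeptide, protein from 1 nM to about 100 µM, and an unphosphorylated control. I will pilot gamma, since a flat curve with sigma would tell me little. I will fit signal = baseline + amplitude × P/(Kd + P) and repeat with points clustered near the midpoint. All three peptides go through the same assay, because mixing surface and solution values could introduce a severalfold difference.

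That still leaves f, which needs its own experiment. I will compare early kinase time points, before the slower substrate catches up, and run lysates on phosphate-affinity gels with phosphatase-treated and serine-to-alanine lanes. I must also look for an adjacent phosphosite. If there is one, I need defined singly and doubly phosphorylated peptides, as kinase-treated material might carry an inhibitory second phosphate.

The homologue will decide my interpretation. If it works while binding no better than the mutant, affinity cannot be the whole story, and I will pursue phosphorylation and COPI binding.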